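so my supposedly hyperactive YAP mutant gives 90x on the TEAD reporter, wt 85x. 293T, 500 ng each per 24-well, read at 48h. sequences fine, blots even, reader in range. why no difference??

You've most likely saturated the biology, even though the reader is in range. At 500 ng in 293T for 48 hours, wild type YAP can swamp the LATS kinases that normally restrain it, so escaping that restraint gives the mutant no advantage. Both then max out the available TEAD or reporter.

Titrate both at 0, 2, 10, 50 and 200 ng, keeping total DNA constant with empty vector, with about 100 ng reporter and 5 to 10 ng Renilla. Read at 24 hours. Wild type can catch up even by then, so also read a 100 ng set about 9 hours after transfection. The best time for YAP in 293T may differ, so go later if signals are near baseline. You're looking for the mutant curve to rise sooner or at lower doses, so compare them where wild type gives perhaps 5 to 15x and both are still climbing. Include S127A or 5SA as a positive control if you can, and recheck expression at the dose and time you choose, since a stability difference may only show there.

If the curves still overlap, Hippo signaling may be too weak, as it is in sparse cells with serum. Let the cells reach full confluence, serum starve overnight, or cotransfect LATS1 or LATS2. Wild type should drop while a resistant mutant stays high.

If the positive control separates from wild type and yours doesn't, it probably isn't hyperactive in this assay. I'd then check nuclear localization and endogenous CTGF and CYR61 by qPCR at low expression, ideally in a contact-inhibited line such as MCF10A.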